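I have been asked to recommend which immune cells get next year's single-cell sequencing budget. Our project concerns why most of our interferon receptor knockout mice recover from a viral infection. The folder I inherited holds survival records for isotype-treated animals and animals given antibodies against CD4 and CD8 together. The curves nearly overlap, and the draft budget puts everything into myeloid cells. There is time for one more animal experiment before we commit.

Half a T cell response can be more dangerous than none, since the remaining subset may cause damage unchecked. Those overlapping curves could therefore conceal two harmful single depletions, and I could end up sorting away the cells we most need to sequence. Several models show no such reversal, so I have to test ours.

I will request four simultaneous arms: isotype, CD4-depleted, CD8-depleted and doubly depleted. The single arms set the size. If two thirds of controls live, detecting a drop to 40% with 80% power takes around 75 per arm. I will use log-rank tests against isotype at 0.05/3, then corrected tests of double against single depletion.

The folder also says nothing about how well survivors recovered. I need daily weights, sustained depletion confirmed in tissue, and viral loads near day 21, remembering that those describe only survivors.

Any survival shift, up or down, keeps T cells in the budget. Slower recovery or lingering virus points toward sequencing them during resolution. Otherwise, I will cut them only if every depletion's confidence interval rules out an effect we would pursue.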